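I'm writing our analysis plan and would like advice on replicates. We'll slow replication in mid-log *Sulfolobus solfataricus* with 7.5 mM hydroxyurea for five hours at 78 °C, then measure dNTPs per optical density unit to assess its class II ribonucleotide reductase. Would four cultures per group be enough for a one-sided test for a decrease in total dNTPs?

Before choosing a number, look at what the test assumes: that a metabolite can only go down when the pathway using it slows. Its level is a balance of inflow and outflow, and narrowing the outlet tends to raise it. Replication of the experiment also does nothing for a biased denominator.

Your outlet is DNA synthesis, and the inflow comes from an enzyme that hydroxyurea should spare. Your denominator includes cells that the drug has killed, which scatter light after their nucleotides have gone. The test could well come out significant, and you would blame the reductase for a loss due to death.

Plan for a possible surplus. As a proportion of NTPs, dATP, dGTP and dTTP can climb roughly two- to threefold, plausibly from lower consumption, while dCTP may be as much as halved. Not every lab sees the same pattern, so test each dNTP separately, in both directions.

Run a pilot first, adding a lower dose and an earlier harvest. Measure the four dNTPs, the four NTPs, intact cells, viability and DNA content. If summed NTPs per intact cell hold steady, make your endpoint the treated dNTP/ΣNTP ratio divided by the untreated one. If they shift, use dNTPs per intact cell, because extra NTPs alone would depress that ratio. Then set your replicate number from the scatter in that endpoint.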